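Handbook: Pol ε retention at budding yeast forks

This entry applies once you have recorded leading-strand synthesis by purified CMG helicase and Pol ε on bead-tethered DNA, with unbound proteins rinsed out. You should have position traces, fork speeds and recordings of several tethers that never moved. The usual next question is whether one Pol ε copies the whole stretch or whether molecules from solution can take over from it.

Challenge the forks with catalytically dead Pol ε, and always run active Pol ε alongside it. Dead enzyme may bind and stabilize the helicase without removing the resident, so its effect alone is ambiguous.

Interpret run length as L ≈ v/(k₀(c) + k_ex·c). Here v is speed, c is dead enzyme concentration, k_ex is the displacement constant, and k₀ is the spontaneous stopping rate, which added protein may lower.

1. Record forks with no addition, with active enzyme and with equally concentrated dead enzyme. This comparison matters most. Shorter runs with dead than active enzyme suggest exchange, while equal lengthening suggests noncatalytic stabilization. The mutant must also lack exonuclease activity so that it cannot degrade primers.
2. Give dead enzyme to CMG without active polymerase, because longer unwinding supports stabilization. Note the unwinding speed so that you do not count such events as synthesis.
3. Tabulate uninterrupted runs and total lengths separately, since restarts add only to totals. Define a pause as at least three seconds below one tenth of the mean rate. Estimate resolution from motionless tethers and exclude unresolved bins from exponential fits. Distrust fold changes from a baseline near that limit.
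4. Look for restarts when the only free polymerase is dead. These indicate that the original enzyme stayed through the pause.
5. Assemble forks with dead enzyme and then supply active enzyme. Exchange should rescue synthesis, so failure argues against it.
6. Follow a bulk reaction over time with saturating dead enzyme. Normal growth that halts near the unchallenged single-molecule total length for the same proteins suggests replacement after dissociation, which cannot shorten runs relative to rinsed forks. The halt also shows that the mutant competes.

Report conclusions only for the strand and concentrations tested. These steps infer binding of extra polymerases, so confirming it takes a direct binding measurement.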